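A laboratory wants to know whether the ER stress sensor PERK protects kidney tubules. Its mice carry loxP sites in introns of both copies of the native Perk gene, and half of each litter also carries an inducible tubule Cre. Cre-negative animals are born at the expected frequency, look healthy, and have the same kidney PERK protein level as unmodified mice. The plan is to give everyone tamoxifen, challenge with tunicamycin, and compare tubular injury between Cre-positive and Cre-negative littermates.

The right control follows from where its protein comes from. When a transgene rescues a homozygous mutant, the native alleles supply one unit of mutant protein, assuming their output is unchanged. If total protein is R units, the wild-type share is (R − 1)/R. A small share can support development yet fail under stress.

Here, both native alleles encode wild-type PERK at normal abundance. There is no mutant unit to subtract, so the share is R/R, or 100%. Use the Cre-negative littermates as controls and run the comparison as planned.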